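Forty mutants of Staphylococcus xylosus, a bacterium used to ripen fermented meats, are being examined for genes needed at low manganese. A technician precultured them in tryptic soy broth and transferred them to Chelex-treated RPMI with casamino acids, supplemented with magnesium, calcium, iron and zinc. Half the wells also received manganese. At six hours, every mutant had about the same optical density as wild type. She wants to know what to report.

**1. How do these readings come about?**

Density reflects growth on all the metal available, including stores from the broth. Many enzymes work with iron or manganese, which may explain why 1 µM iron can conceal a mutant's need for manganese. Her results therefore cannot rule these genes out.

**2. What should she run before reporting?**

She should Chelex-treat RPMI with 1% casamino acids and supplement it with only 1 mM MgCl₂ and 100 µM CaCl₂. After overnight growth in this base, she should dilute 1:100 into base alone, base with 1 µM manganese, iron or zinc individually, and base with all three. Using blank-corrected densities before the plateau, she calculates R = mutant / wild type. A value below one that manganese moves toward one marks a candidate.

**3. What if iron also corrects a candidate?**

She keeps it. Such masking is documented for a single gene in another species, and her iron wells show whether it happens here. To establish specificity, she checks that the metal-binding protein calprotectin causes the defect and that a variant unable to bind manganese does not.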